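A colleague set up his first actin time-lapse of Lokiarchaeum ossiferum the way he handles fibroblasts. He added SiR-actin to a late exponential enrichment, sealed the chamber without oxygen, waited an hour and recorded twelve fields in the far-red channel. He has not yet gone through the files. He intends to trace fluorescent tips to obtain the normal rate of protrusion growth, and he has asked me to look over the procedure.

Borrowing a trusted mammalian stain is the customary start, but it assumes that probes rank the same way on Asgard actin, and they do not. SiR-actin hardly labels this species, so dim fields would say little about its cytoskeleton. Switching to FastAct_X would leave him with the same problem.

He should repeat the session with original FastAct, sold as SPY650-FastAct, which does reveal bodies and moving protrusions. The stock goes directly into the culture at 1:1,000, followed by at least three hours in an anaerobically sealed, uncoated glass chamber. He can then excite at 640 nm every 10–30 seconds, at about 22 °C under anoxic gas.

His analysis also has to change. Even well-labelled tips will not give a normal rate, because FastAct cuts their speed by around half. He needs a second chamber from that enrichment, free of dye and filmed by DIC. Kymograph slopes from those movies, aligned on the cell body, supply the rate he wants. Measuring both chambers will also show how large the slowdown is in his hands, which matters because it is only loosely established.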